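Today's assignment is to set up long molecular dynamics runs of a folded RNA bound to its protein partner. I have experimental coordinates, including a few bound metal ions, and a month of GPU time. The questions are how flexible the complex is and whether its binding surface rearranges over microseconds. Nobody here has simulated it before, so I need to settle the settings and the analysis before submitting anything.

My biggest decision is the water, because it could create the very rearrangement I am looking for. Polarizable O3P promises relief from overly sticky electrostatics, but combined with ff19SB/OL3 it can unravel protein structure in under a microsecond. Simply defaulting to OPC is not enough either. An interface or complicated RNA fold can survive 500 ns in it and fail later.

Here is my order of work.

1. I list the weak points, meaning long loops, free termini, metal sites and intricate RNA folds.
2. I prepare two fixed-charge systems, ff14SB/OL3 with SPC/E and ff19SB/OL3 with OPC, using ions parameterized for each water. I expect tighter binding in the first, which may also better protect 2′-OH tertiary contacts.
3. I restrain the structural metals, since their release is not my question.
4. I add at least 10 Å of water and 0.15 M salt, then minimize. Equilibration restraints go from all solute atoms to heavy atoms to backbone to none.
5. I run roughly four replicas of 500 ns per system, then extend, plotting interface and tertiary contacts throughout. OPC works in NPT at 310 K with repartitioned hydrogen masses and 4 fs steps.
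6. I split RMSD into protein and RNA, because one can fail alone. High, widely scattered protein values suggest damage, while a tight, displaced peak may mean settling. I also inspect metal distances, per-residue fluctuations and principal component loadings, and I watch whatever moves most.
7. I tally interface hydrogen bonds below 3.0 Å and above 135°, then below 3.5 Å and above 120°. The definition alone can double a count, so I only compare matching tallies.

If sampling falls short, I will consider fixed-charge enhanced sampling. I would reserve AMOEBA for a real need for polarization, given its roughly 75-fold cost and occasional loop instability.

Evidence for interface loss in OPC is thin, so my own comparison matters. A rearrangement seen in just one setup gets reported as model-dependent, since the steadier model is not necessarily right.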